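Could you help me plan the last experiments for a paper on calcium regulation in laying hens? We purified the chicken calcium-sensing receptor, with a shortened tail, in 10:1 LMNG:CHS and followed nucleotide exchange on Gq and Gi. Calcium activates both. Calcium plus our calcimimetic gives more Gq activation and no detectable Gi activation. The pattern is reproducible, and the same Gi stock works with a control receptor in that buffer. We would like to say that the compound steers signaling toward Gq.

Your most valuable remaining experiment is to put the receptor into lipid and see whether Gi still drops out. A solubilized GPCR can lose a single partner with a particular ligand combination because it lacks a bilayer, while behaving normally in every other well. CHS does not guarantee protection. Your control shows that the Gi is functional, but neither it nor your repeats can reveal an effect of the detergent they all share.

1. Establish the temperature at which half of radioligand binding remains after 30 minutes, using a labeled allosteric ligand if you can obtain one. Keep your assays well under it.

2. Divide a batch of receptor. Leave half in LMNG/CHS and move half into 12% DMPC:CHAPSO bicelles at a ratio of 2.8:1.

3. In both halves, test Gq and Gi without agonist, with calcium, with compound, and with the pair. Reasonable starting conditions are 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS, incubated for 10 minutes at 15 °C. Titrate both ligands to saturation.

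4. Apply Dunnett's test against the matching ligand-free wells, so that bicelle responses are judged against a bicelle baseline.

5. Take the same treatments, including the pair, into cells with controlled background calcium. Read IP1 for Gq and inhibition of forskolin-stimulated cAMP for Gi. Include the full-length receptor, because truncation can itself alter coupling.

6. Let the outcome set the claim. Recovery of Gi activation in lipid means that the loss is environment-dependent. Continued absence in lipid and cells supports steering by the compound.

Lipid rescue has been shown only in a very limited setting, so your selectivity may well be real. Should you submit before checking, name the detergent, describe the missing response, and say that it could result from the absence of a bilayer and awaits a test in lipid.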